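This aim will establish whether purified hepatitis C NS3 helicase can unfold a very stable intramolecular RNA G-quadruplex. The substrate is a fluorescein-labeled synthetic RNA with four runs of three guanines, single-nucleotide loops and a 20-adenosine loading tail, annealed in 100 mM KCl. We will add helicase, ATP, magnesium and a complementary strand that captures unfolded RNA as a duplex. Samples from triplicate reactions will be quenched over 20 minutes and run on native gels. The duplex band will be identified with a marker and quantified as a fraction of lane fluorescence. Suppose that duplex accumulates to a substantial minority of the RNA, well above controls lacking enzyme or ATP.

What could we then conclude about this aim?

The duplex band counts RNA molecules that became available to the capture strand. With a marker and normalization within each lane, its identity and loading differences are minor concerns. Guanines can quench fluorescein differently in the two structures, but that would distort the percentage without creating a dependence on enzyme and ATP.

Could the capture strand open the RNA itself, or collect molecules that never folded? Both would happen without enzyme, and opening through protein binding alone should appear without ATP. The excess over those controls therefore shows that NS3 uses ATP to make some RNA available for pairing.

What we have not established is how that RNA was folded beforehand. Three guanine tetrads with single-nucleotide loops are extremely stable in 100 mM potassium, but annealing need not give one species. Guanine-rich strands can also form intermolecular assemblies, and synthetic RNA contains some deleted or damaged molecules that fold more weakly. These could resist the capture strand alone, yet yield to a helicase loading on the same tail. If they made up a quarter of the preparation, we could see 25% duplex, with clean controls and tight triplicates, while the intended quadruplex remained untouched. Conversion of most of the RNA would exclude this, but conversion of a minority cannot.

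The time course helps only partly. An early plateau could mean that a susceptible subpopulation ran out or that the enzyme stopped working, while a steady rise could reflect slow action on either species.

We could conclude that NS3 remodels part of the preparation in an ATP-dependent way, but not yet that it unfolds the stable intramolecular quadruplex. It may well do so, but the alternative is a serious risk. To settle the aim, we should repeat the assay on full-length, folded monomer purified from a potassium-containing native gel, and test whether fresh enzyme and ATP drive conversion well past half, beyond what a minor species could supply.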